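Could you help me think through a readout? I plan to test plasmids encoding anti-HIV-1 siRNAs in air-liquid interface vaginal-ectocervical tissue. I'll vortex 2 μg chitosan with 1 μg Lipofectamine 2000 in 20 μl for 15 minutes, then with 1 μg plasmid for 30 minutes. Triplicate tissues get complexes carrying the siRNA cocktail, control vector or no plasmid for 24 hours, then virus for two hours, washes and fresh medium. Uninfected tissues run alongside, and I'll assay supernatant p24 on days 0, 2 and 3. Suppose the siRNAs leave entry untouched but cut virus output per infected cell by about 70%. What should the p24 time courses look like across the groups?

Besides the siRNAs, one thing that could move p24 is the chitosan-lipid carrier, which might alter proliferation or viability in the tissue. All three infected groups receive it, though, so it would have to nearly abolish virus production to spoil the comparison, which is unlikely after one modest dose. Carrier without DNA has more free positive charge and may be slightly harsher, making the control vector your best matched reference.

Leftover inoculum cancels less neatly. It should be similar across infected groups, but it adds to each reading and pulls their ratio towards one. If it supplied a fifth of the control signal, a true 70% reduction would read as 56%. It would hide the effect only if new production were weak. Given the productive infection you are supposing, I'd expect some early compression that fades as control p24 climbs.

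All three infected groups should therefore start at a similar low level on day 0, reflecting residual input, while uninfected tissues stay at assay background throughout. The control vector and no-plasmid curves should rise roughly together through days 2 and 3. The siRNA curve should also rise, but more slowly, with newly produced p24 at roughly 30% of the vector control. If the control gains 100 units over baseline, expect about 30 with the siRNAs, allowing for any medium changes. The absolute gap should widen by day 3, and the ratio could dip below 30% if a second round of infection contributes.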